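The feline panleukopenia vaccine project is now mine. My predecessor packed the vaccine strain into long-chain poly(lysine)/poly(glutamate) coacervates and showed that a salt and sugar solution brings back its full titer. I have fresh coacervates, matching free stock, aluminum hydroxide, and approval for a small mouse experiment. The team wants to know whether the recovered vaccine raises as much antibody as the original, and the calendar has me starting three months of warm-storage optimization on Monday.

I should move the mice ahead of the storage work. Optimizing for titer could waste months, because I expect recovered vaccine to give less IgG before it ever sees heat. Infectivity says little about whether residual polymer is hiding epitopes or occupying aluminum hydroxide. Neither mechanism is established, but interference is a better working assumption than extra stimulation.

I'll build four unheated groups stepwise: free stock in buffer, then with release solution, then with polymers too, and finally vaccine actually recovered from coacervates. Antigen and alum doses will match, and a fifth group will control for polymers without antigen. At the bench, I'll look for surviving droplets, weakened antibody binding, and reduced alum adsorption.

After titrating sera on native antigen, I'll divide the recovered geometric mean titer by the free one and compare the lower confidence limit with a predeclared margin. Existing evidence suggests only a direction, so this pilot must supply the magnitude. If it fails, I'll try stripping out the polymers before adding alum and measure IgG again.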